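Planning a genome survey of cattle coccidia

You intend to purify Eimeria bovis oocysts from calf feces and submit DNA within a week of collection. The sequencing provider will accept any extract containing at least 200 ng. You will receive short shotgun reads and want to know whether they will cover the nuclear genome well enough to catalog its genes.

The weak point is that young oocysts are being passed on DNA mass alone. In cecal E. tenella of the Guelph strain, plentiful early DNA can give few parasite reads, and nuclear depth can climb about tenfold between sporulation and week five. Treat this as a risk to check in calf samples.

Sporulate the oocysts and bleach one of two equal aliquots. Wash and bead-beat both. Multiply the genome count from single-copy nuclear qPCR by genome mass, taking E. tenella's 0.06 pg as a rough stand-in, and compare with total DNA. If either is predominantly parasite, use that treatment and submit.

Otherwise, keep the batch agitated in 2% w/v potassium dichromate at 21 °C for about five weeks, then wash and extract. If many oocysts or sporocysts survived beating, try better lysis and retest first.

Is aging sure to work? No. Its benefit isn't established for E. bovis or fecal material, and bleaching and harsher lysis aren't proven replacements. Age a failing batch anyway, repeat the qPCR and size the order to that parasite share.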